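Dear student,

A chemist whose light-activated probe enriches no particular RNA might hastily decide that the drug on it has no target. Yet a capture tag built into the probe can bury a real target in background, probably by binding RNA itself. Adding the tag after crosslinking avoids this. More generally, a disappointing result may belong to the labelled version alone.

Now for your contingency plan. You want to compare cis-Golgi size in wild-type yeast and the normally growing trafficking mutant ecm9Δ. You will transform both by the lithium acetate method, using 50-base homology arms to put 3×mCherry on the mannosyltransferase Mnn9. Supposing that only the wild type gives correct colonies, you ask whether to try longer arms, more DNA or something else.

Each of those repeats assumes that the labelled molecule is as good as the native one, although an attachment can alter its carrier's interactions. Mnn9 stands where the drug did, but here the tag probably obstructs instead of sticking. A slight loss of activity that the wild type absorbs may be too much for ecm9Δ. You would blame your technique, and persistence might select suppressors or truncated tags.

The chemist can keep the drug and change the tagging. You should change the protein, because Mnn9 and Anp1, besides resisting tagging in this mutant, are depleted from its Golgi. Even a tiny tag could make cisternae seem to vanish.

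Tag SEC7 alongside to show that the mutant transforms, and move outside the mannosylation pathway to Yol107w-3×EGFP, already tolerated in ecm9Δ. Skip Vrg4, which supplies the same enzymes with their sugar donor. Before measuring sizes, test whether Yol107w colocalizes with Anp1 in the wild type.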